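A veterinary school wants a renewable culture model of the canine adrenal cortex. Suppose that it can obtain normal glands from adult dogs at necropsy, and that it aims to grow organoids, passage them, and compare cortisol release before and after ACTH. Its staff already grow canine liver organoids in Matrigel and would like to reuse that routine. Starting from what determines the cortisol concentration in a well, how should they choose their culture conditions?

Begin with the measurement. Cortisol accumulating in fresh medium has a concentration of approximately C = Nqt/V, where N is the number of viable cortical cells, q is secretion per cell per hour, t is collection time and V is volume. The experiment concerns q, but the culture must first supply N.

After one passage, N = N₀gr, where N₀ is the number of cortical cells seeded, g is their net fold growth and r is the fraction recovered alive. Inspecting a well before harvest reveals nothing about r.

For normal adult human adrenocortical cells, the product gr is poor in Matrigel: they grow adherently and are mostly lost at passaging. In matrix-free suspension they form passageable, ACTH-responsive organoids, which expand rapidly until about passage three. Low stem cell proliferation, affecting g, and attachment, affecting r, are both possible explanations.

Whether dog cells behave alike is unsettled, so assume neither outcome. Success with liver does not decide it. However, if N₀ is equal in two formats, the ratio of their final counts equals the ratio of their gr values. One comparison therefore selects the format without identifying the mechanism.

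1. Digest the cortex with collagenase I, quench with 10% FBS, filter at 70 µm and divide the cells equally.

2. Embed one half in Matrigel.

3. Seed the other half without matrix, at 30,000 cells per well, in 24-well plates coated with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature and washed twice with PBS.

4. Feed both halves the same medium, containing R-spondin1, WNT3A, EGF, FGF2, FGF7 and FGF10, every three days.

5. Passage both once, then multiply each viable cell count by its NR5A1-positive fraction, so that stromal cells do not inflate the result.

Run the canine ACTH experiments in whichever format gives the larger number of viable NR5A1-positive cells.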